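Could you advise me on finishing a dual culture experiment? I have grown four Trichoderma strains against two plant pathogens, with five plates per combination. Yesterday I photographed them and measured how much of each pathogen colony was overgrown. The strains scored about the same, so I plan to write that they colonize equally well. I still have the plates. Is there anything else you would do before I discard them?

Keep them, because equal coverage can conceal denser growth or invasion along the agar beneath the colony.

Harvest everything within each pathogen colony's outline, including the bottom layer. Weigh, freeze and homogenize it, then extract a weighed portion. Run absolute qPCR with Trichoderma-specific primers whose target has equal copy number across strains, reading copies per reaction from a standard curve. Multiply by dilution factor × (elution volume/template volume) × (harvest mass/extracted mass). Compare log10 copies per colony between strains within each pathogen, using plates as replicates.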